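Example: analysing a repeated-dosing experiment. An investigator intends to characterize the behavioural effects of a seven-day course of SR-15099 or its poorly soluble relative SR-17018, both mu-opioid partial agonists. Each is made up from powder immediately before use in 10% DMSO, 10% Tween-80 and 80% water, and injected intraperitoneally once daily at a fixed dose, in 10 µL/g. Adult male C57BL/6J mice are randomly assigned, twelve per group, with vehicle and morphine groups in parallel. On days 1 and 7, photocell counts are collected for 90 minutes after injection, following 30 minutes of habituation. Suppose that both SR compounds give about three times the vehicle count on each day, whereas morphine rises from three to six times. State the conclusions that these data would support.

Your photocells register movement through beams, so the question is whether an unchanged count could conceal a changing drug response. If the SR compounds were inactive or never absorbed, you would expect vehicle-level counts. If they stimulated movement without sensitizing, you would expect what you see. Morphine starts at the same level and then doubles, showing that the schedule can produce sensitization and that the apparatus has room to detect it.

Poor solubility deserves a thought, because SR-17018 could precipitate in the syringe or peritoneum. To hide morphine-like sensitization, however, exposure would have to fall over the week by just enough to cancel a doubling. Fresh preparation removes the likeliest cause of such drift, an ageing stock, and the threefold response on both days shows that active drug is arriving. Matching results with SR-15099 make this coincidence less likely still. Carry-over from a slowly dissolving deposit should show up as raised day 7 habituation counts, which you can check in the existing records.

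A partial agonist might also be at its own maximum, or tolerance might offset sensitization. One dose cannot exclude a shift in potency, but sensitization involves downstream circuits that can amplify the response even to a fixed receptor signal. These possibilities limit claims about mechanism without undoing the behavioural observation.

Provided vehicle counts are reasonably stable, you can conclude that both SR compounds stimulate locomotion, with neither net sensitization nor net tolerance over seven daily doses, whereas an initially equally effective dose of morphine produces about twofold sensitization. The treatment-by-day interaction is the comparison to report. Keep the claim to these doses, this schedule and male C57BL/6J mice, since the data do not establish lower abuse liability, sustained analgesia or a role for signalling bias.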